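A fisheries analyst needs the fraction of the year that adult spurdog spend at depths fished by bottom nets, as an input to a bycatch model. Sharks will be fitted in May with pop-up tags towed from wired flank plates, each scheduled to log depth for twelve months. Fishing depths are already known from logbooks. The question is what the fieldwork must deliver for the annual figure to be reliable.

Let p(m) be the fraction of time spent at fished depths in month m. Annual exposure is approximately [p(1) + … + p(12)]/12, and each term requires tags still on sharks.

A towed tag pulls on its wires, which press on tissue. Thin muscle near the rear of the first dorsal fin gradually gives way, and the mount can be lost after six or seven months. May deployments would then end around November or December. Winter terms would be missing, and extra tags attached the same way would share the weakness.

It follows that one wire needs firmer tissue. Bring the plates forward until their front holes cover the base of the first dorsal spine. Using a hollow needle, take the front wire through that cartilage, then run the rear wire parallel through muscle. Establish the path beforehand in an equally large carcass, sparing the hard spine and vertebrae.

Field support for this reasoning is thin and stops at one year. Check recaptures for migrating wires, discard readings after detachment, and report how many sharks contribute to each month.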